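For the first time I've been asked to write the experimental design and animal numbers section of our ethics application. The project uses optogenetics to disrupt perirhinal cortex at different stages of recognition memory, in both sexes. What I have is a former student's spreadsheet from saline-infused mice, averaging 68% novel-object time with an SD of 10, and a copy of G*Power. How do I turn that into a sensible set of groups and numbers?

I'd plan on two groups, inhibitory opsin and fluorophore-only, each half male and half female. Test every mouse with light during sampling, delay or test, plus a no-light session, in counterbalanced order with fresh objects and at least 48 hours between sessions.

1. Choose the smallest effect worth detecting. Chance is 50%, so if controls hold at 68%, complete amnesia is an 18-point drop, and 10 points is a defensible partial impairment.
2. Check that the spreadsheet's SD is between individual mice, at your intended delay. I'd assume 12, since tethering may add variability.
3. Make opsin versus control at each stage your three primary comparisons, with a Bonferroni alpha of 0.0167.
4. In G*Power, choose an a priori, two-tailed independent t test with d = 0.83 and 80% power. This gives about 32 per group.
5. Allow 15% for missed targeting, lost implants and poor exploration, giving 38 per group, or 76 mice.

If only near-complete loss matters, a 15-point drop needs about 15 per group, or 36 overall with losses. Separate cohorts for each stage avoid carryover but triple the numbers.

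State that you'll use a mixed model including sex, but aren't powered for sex differences. Describe randomisation, blinded scoring and exclusion criteria, and request about six extra pilot mice to check expression and tethered performance.

Light during the test may distract even controls, leaving less preference to lose, though object tasks can tolerate it. Shield the implants and add about six fluorophore-only pilot mice to confirm preference is clearly above chance under each schedule, revising the design or numbers if it drops.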